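When can I take a signal's strength as a measure of activity? Today's reading gives me two reasons for caution.

After entering a cell, the IL-10 receptor is rarely caught in compartments carrying the autophagy marker LC3. With bafilomycin slowing transport and destruction, plenty appears there. Each encounter is probably so fleeting that ordinary fixed images miss most deliveries.

And E. coli making large amounts of the fluorescent reporter PpFbFP in minimal medium can lose brightness with no change in promoter activity. Breakdown of the reporter is part of the reason, but an observer would blame the gene.

Either way, the signal's lifetime gets confused with its rate of supply.

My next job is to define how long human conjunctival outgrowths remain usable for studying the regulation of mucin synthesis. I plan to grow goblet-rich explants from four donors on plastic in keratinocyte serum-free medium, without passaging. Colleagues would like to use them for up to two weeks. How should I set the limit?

Mucin granules correspond to the receptor's compartment, and their stain to the reporter's glow. But those signals fade too soon, while mine may last too long, since the cells start out full. I could approve two weeks and hand over cultures that had already stopped synthesising. Trapping the product would not, by itself, tell old mucin from new. Checking against an independent readout, as one does for a doubtful reporter, should help.

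Staining and secretion can both continue in these outgrowths once MUC5AC mRNA is undetectable and the full-size protein nearly lost, though old stores are only a possible explanation. I'll use each donor's fresh epithelium as the baseline and sample on days 7 and 14, adding day 3 because much of the decline comes in the first week. I'll follow transcript, protein around 500 kDa and above, and stored and secreted mucin. The limit will be the last harvest at which all four hold up.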